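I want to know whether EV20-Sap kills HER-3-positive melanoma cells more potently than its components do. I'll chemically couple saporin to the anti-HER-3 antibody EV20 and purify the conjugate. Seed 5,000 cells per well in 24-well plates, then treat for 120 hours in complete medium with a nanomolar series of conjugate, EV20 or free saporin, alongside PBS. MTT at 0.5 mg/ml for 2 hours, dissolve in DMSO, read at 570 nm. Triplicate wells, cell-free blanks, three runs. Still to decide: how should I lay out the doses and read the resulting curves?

Coupling saporin could obstruct some of EV20's binding sites. That would weaken the conjugate, so it couldn't create a false advantage, and the potency I want is that of the conjugate as made. Free saporin enters cells poorly and antibody delivery commonly gains orders of magnitude, so binding would have to be almost abolished to hide the difference. That is unlikely with routine coupling, and the comparison can go ahead.

I'll use seven fivefold steps from 100 nM to about 0.006 nM, plus PBS, filling one plate per agent in triplicate, with blanks on a spare plate. Doses will be matched by molar antibody or saporin content. After subtracting blanks and normalising to each plate's PBS wells, I'll fit a four-parameter curve per run and report the geometric mean IC50 and maximal inhibition. Any agent that never reaches 50% inhibition gets an IC50 above the highest dose tested.

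The conjugate is more potent if its curve lies to the left of both components in all three runs, with the IC50 ratio, or its lower bound, giving the margin.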